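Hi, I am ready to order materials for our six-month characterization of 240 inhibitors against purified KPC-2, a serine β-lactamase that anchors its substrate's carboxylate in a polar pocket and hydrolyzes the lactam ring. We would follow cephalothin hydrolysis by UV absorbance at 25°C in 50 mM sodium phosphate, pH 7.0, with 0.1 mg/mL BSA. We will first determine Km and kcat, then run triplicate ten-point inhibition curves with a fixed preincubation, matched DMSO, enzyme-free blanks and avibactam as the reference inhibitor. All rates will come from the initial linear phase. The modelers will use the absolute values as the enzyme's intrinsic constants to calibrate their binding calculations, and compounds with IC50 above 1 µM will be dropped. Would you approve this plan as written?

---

The plan has to deliver absolute constants and support a hard 1 µM cutoff, so a bias shared by every measurement matters even if the ranking is correct.

Substrate depletion, solvent effects and spontaneous hydrolysis are covered by initial rates, matched DMSO and blanks. BSA could bind some lipophilic compounds, but at about 1.5 µM it is a modest sink and protects the enzyme from adsorption. Fixed preincubation gives time-dependent values for covalent inhibitors such as avibactam, which affects how those compounds are reported but does not compromise the assay generally.

The buffer is less easily dismissed. A polar pocket built to anchor a carboxylate can also accommodate other oxyanions, and phosphate is present at 50 mM, fifty thousand times the cutoff concentration. Even weak binding would make it a competitive inhibitor in every well. As an illustration, a phosphate dissociation constant of 10 mM would inflate both Km and competitive inhibition constants sixfold while leaving kcat unchanged. A compound that would otherwise give an IC50 of 300 nM could then be dropped.

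Nothing in the plan would reveal this. The curves would fit well, replicates would agree, and avibactam could match expected values obtained in similar buffer. Correcting IC50 with the measured Km would remove substrate competition but leave the phosphate factor in place. The structural argument makes this a credible risk, although its size for KPC-2 needs measuring.

Approval should therefore wait for a short buffer comparison before the bulk order. Measure cephalothin Km and kcat in dilute HEPES at pH 7.0 with 0, 10, 25 and 50 mM phosphate, holding ionic strength constant with sodium chloride. Because sulfonate buffers can also occupy anion pockets, repeat the phosphate-free condition at a second HEPES concentration. If Km stays flat, the plan can run as written. If it climbs with phosphate while kcat holds, the campaign should move to the phosphate-free buffer at a concentration shown not to compete, and the cutoff and the modelers' constants should come from those conditions.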